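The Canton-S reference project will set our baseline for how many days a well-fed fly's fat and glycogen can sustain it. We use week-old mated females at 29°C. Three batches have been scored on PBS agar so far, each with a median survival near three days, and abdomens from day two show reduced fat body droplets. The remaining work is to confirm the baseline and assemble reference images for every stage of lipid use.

1. **Replace PBS agar with 2% agar containing the holidic diet's salts, trace metals and buffer.** Death on PBS can come days ahead of the limit set by stored energy. A fourth batch would only repeat that bias, and reduced droplets do not rule it out.

2. **Make one litre as follows, so that minerals stay when food goes.** Sterilise 20 g agar in roughly 850 mL purified water by autoclaving. Let it fall to about 60°C before adding 100 mL sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). Pipette in separate stocks to deliver 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Fill to the mark with water and pour. These figures are from memory and need checking before first use.

3. **Load 15 females per vial at 29°C and 65% humidity.** Tip them onto fresh medium every second day to avoid drying, and count deaths morning and evening. Book the incubator for about ten days, but expect a shorter median.

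4. **Run three comparison media at the same time.** Use PBS agar, water agar and the mineral recipe minus acetic acid, ideally at the same pH. The benefit rests on little evidence and its cause is unsettled, so we need our own check. The last medium tests whether the acid's 10 kcal/L or so matters.

5. **Collect images through day seven or later, guided by a pilot curve.** Early lipid gain in oenocytes eventually reverses, and small droplets show up in the fat body beside them after about day five. A three-day series would omit both stages.

6. **Assay triglyceride and glycogen in nearly dead flies.** This tests whether stores really ran out. Label the baseline with its medium, strain, sex and temperature, and do not rescale the old PBS values, because no general conversion exists.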